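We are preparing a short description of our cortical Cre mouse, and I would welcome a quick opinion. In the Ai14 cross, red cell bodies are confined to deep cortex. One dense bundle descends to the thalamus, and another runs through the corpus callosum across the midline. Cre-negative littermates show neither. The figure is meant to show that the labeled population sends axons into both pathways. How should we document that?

Most people would simply photograph both tracts in the reporter sections, and that is right here. Reporter crosses mislead when an empty pathway is taken to be absent because another is bright, and such a claim needs strong viral labeling from one hemisphere. Your callosum contains a visible bundle, so your conclusion rests on no blank region. Image the cell bodies, the thalamic bundle and the midline crossing, with a Cre-negative littermate at matching settings. State that the population contributes axons to both pathways. The material you have is enough for that figure.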